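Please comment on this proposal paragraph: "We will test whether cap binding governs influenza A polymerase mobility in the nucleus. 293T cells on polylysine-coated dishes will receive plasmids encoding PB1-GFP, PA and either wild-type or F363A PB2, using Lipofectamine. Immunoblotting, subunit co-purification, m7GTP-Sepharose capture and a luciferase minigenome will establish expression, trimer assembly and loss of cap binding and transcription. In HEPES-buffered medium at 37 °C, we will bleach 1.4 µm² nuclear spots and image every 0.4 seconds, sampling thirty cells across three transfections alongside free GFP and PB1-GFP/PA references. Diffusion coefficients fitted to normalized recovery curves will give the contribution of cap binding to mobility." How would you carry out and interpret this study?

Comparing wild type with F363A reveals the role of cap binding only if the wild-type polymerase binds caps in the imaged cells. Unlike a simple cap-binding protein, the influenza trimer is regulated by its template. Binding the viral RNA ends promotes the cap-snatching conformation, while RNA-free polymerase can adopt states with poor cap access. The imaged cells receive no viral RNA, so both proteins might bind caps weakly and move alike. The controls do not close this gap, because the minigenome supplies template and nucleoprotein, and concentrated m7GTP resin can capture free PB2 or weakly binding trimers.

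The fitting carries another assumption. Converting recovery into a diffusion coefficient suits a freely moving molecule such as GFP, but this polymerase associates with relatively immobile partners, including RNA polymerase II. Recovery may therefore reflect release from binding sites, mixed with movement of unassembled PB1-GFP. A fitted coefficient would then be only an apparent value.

Both points can be met by reporting apparent coefficients for template-free polymerase. The dependence on partners has a further consequence, however. Does F363A leave those other contacts intact? The comparison isolates cap binding only if it does, and none of the listed controls tests this. Co-purification of the subunits shows that PB2 still joins PB1 and PA, while failure on cap resin and in the minigenome is expected whether the defect is confined to the pocket or extends across the domain. Removing a large hydrophobic side chain could do either. If it also loosens association with Pol II, the trimer could recover much faster even though caps contribute nothing to its retention, giving a convincing but false positive.

The study should proceed with two changes. First, complexes purified through PB1 should be blotted for endogenous serine-5-phosphorylated Pol II, with the signal per trimer compared against wild type. Second, an independent pocket mutant, such as F404A, should undergo the same binding, transcription and imaging tests, without assuming that it is inactive. Only a mutant that loses cap binding while retaining Pol II should carry the conclusion. Faster recovery of that mutant would support cap-dependent retention, whereas normal recovery would suggest that any acceleration of F363A has another cause.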